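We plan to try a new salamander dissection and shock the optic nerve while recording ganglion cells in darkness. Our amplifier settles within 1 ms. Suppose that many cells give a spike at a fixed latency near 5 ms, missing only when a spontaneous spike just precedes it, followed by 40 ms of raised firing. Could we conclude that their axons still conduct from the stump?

An electrical artefact is unlikely, as your amplifier settles long before the spike arrives. Whenever a powerful stimulus is followed by extra activity, though, it may have changed the cells themselves, which makes the route of that activity uncertain. Your 40 ms of firing is the kind that survives a gap-junction blocker even as later suppression vanishes, and it may partly reflect intrinsic excitability. That would undermine a claim about coupling.

But you are asking only about conduction. A fixed-latency spike that is cancelled by collision with an outgoing one has travelled back along that cell's axon, and no explanation of the subsequent firing can change that. So yes, you could. Read the latencies from the raw traces as usual, and count those cells as having conducting axons.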